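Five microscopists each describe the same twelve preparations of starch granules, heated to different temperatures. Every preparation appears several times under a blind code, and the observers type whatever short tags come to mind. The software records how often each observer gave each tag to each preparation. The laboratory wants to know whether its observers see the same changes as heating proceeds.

Correlating tag frequencies could make observers who agree look unrelated. Suppose swelling moves one observer from "round" to "puffy" and another from "compact" to "bloated." Their changes occupy different columns, even after each tag's mean is subtracted. Yet each loses a proportion q from one tag and gains q in another, moving √(q² + q²). The tag names have dropped out.

So, within each observer, calculate d(a,b) = √Σ(pₐ − pᵦ)² for every pair of preparations, summing over tag proportions p. Correlate these 66 distances between observers. High correlations indicate agreement on where appearance changes, without proving identical impressions.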